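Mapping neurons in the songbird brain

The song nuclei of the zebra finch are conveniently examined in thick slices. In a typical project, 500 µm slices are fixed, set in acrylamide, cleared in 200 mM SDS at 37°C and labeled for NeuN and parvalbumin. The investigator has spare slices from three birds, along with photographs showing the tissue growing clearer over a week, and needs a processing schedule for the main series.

The photographs cannot supply that schedule, because transparency can keep improving while immunolabeling declines. In mouse brain prepared this way, one to two days of SDS gives the best labeling, and staining is already shallower at three. Epitope damage is the likely cause. Surface staining and DAPI may give no warning.

Clear matched slices from each bird for one, two or three days. Stain for just 18–24 hours, so that differences in penetration remain visible, and image the whole thickness at fixed settings. Segment every plane and calculate:

Corrected signal = mean intensity inside the mask − mean intensity outside it.

For each antibody, find the depth where this signal drops to half its peak. Prefer the duration giving the greatest depth with good brightness. A dim, flat profile can mislead, since tissue that has lost epitopes consumes less antibody on its way inward. Finally, verify central labeling with a full incubation, initially three days.

The mouse timings rest on few antibodies, and findings vary among laboratories, so let the finch profiles decide.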